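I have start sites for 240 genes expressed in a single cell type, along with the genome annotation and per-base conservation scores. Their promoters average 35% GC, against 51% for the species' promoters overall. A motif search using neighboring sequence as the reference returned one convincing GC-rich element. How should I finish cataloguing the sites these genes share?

A motif list arises when a program compares many possible patterns with what a background model predicts and reports the most surprising. Your neighboring DNA probably predicts plenty of AT-rich words. A functional AT-rich site with modest enrichment can therefore be lost among chance patterns, while a GC-rich one stands out.

The main remedy is to discover under two backgrounds and deal with composition later.

1. Drop recently duplicated genes. Take 200 bases upstream of each start site, and only then try 500, since extra sequence can dilute a signal.
2. Train one model on a few kilobases around your start sites and another on every promoter in the species. Search with each, changing nothing else. Add a word-counting program such as Weeder, and keep candidates from every run, because either model can lose motifs.
3. Mask your GC-rich element, mask the same length in controls, and search again. This removes lookalikes but cannot replace the second background.
4. Scan with the candidates and known binding matrices. Loosen a threshold only if the peak near the start site grows while distant matches barely increase.
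5. Test position by comparing k proximal sites with m in an equally long adjacent upstream window, using a one-sided binomial test with k + m trials and probability 0.5.
6. Test enrichment against 10,000 dinucleotide-preserving shuffles. Divide the observed count by the shuffled mean, and take p as the fraction of shuffles reaching that count.
7. Test whether site bases are more conserved than other promoter bases with a one-sided rank-sum test.

Correct for the number of motifs and favor those passing all three tests. Plot the others before rejecting them, as narrow peaks and GC gradients can defeat window comparisons. This advice rests on one gene family, so confirm that your settings find any sites already established in your genes.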